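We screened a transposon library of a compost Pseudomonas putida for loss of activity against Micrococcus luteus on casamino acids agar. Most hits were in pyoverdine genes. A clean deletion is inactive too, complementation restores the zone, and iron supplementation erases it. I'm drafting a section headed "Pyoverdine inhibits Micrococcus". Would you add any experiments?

Yes, add two, because losing pyoverdine synthesis can take another antimicrobial with it. Complementation would restore both, and iron would repress both.

Most importantly, apply HPLC-pure pyoverdine to Micrococcus on your usual agar, spanning the concentrations your strain produces. Include iron-loaded pyoverdine and a solvent blank. Faint inhibition cannot explain a strong zone.

Then look for inactive mutants or other low-iron cultures that still contain abundant pyoverdine. Finding one argues that it is insufficient.

Meanwhile, head the section "Inhibition requires pyoverdine genes and low iron" and describe the compound as unidentified.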